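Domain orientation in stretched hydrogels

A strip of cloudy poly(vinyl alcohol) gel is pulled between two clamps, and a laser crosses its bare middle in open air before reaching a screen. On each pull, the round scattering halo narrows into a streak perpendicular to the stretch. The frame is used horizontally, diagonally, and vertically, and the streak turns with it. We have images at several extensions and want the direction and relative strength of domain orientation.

A narrow streak needs extra controls when it could come from glass plates or fixed optics. In a transparent rheometer, that means taking sample-free images at several plate rotations before interpreting it. Here the beam crosses no plate, and the streak turns with the gel while the laser and screen stay put. It belongs to the specimen, so proceed with the ordinary analysis and leave it unmasked.

1. Select unsaturated frames with matching exposure and gain, because clipped peaks look artificially broad. Subtract the camera's dark level.
2. Locate the beam center and exclude the beam stop's shadow. An incorrect center distorts both the angles and the widths of peaks.
3. Convert each pixel's distance r from the center using θ = arctan(r/L) and q = (4π/λ)sin(θ/2), where L is the gel-to-screen distance and λ is the laser wavelength. This puts all frames on a common scale.
4. Choose a q band that lies outside the stop and shows the streak clearly. Use it at every extension so that you compare the same length scales.
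5. Average intensity in azimuthal bins within that band, setting 0° along the pull. Include the whole streak, since it carries the orientation signal.
6. Locate the two maxima and confirm that they are about 180° apart and repeat between pulls. Elongated objects scatter most widely across their short dimension, so peaks at 90° and 270° indicate structure extended along the stretch.
7. Plot the full width at half maximum, measured above the baseline, against extension. Narrower peaks indicate stronger anisotropy, which can reflect both greater elongation and better alignment. Assign no direction to a round halo, since it has no peak.
8. Report the result as orientation of micron-scale structure, giving the q band and extension. Claims about the polymer chains need birefringence or X-ray scattering, because these images do not resolve them.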